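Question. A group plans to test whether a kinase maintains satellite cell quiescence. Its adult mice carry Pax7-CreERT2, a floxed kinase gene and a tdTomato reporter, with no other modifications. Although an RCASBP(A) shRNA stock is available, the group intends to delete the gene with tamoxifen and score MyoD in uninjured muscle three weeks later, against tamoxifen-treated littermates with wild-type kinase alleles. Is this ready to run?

Model answer. A tool is being passed over in cells that it disfavors, which can be a missed opportunity when its preference is only partial. Repeated tail-vein injection of concentrated RCAS can transduce enough satellite cells to score a knockdown in uninjured muscle, perhaps because mitosis isn't strictly required. Findings are mixed among labs, so users must confirm labeling themselves.

However, the virus first has to enter the cell, and subgroup A entry requires the avian receptor TVA. Mice have it only if engineered to express it, and these carry no such allele. The stock therefore offers no route to knockdown, whether the cells divide or rest. Conditional deletion leaves the muscle undamaged and is properly controlled, so the group should proceed as written.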